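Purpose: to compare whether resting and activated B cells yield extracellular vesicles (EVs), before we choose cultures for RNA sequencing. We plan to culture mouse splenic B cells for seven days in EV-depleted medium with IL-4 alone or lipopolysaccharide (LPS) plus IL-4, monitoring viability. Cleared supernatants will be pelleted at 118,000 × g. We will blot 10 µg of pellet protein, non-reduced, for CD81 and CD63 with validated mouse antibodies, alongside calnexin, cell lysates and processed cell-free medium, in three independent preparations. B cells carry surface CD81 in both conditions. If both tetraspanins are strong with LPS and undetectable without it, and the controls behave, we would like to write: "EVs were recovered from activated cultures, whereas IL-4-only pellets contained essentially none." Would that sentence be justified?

Let's see what could make that lane blank. The antibodies are validated, non-reducing conditions suit these epitopes, and strong LPS bands would show that detection works. Processed medium covers background from the medium, while calnexin and viability help assess debris. If those behave, I'm comfortable with the activated half of the sentence.

The other half needs the tetraspanins to track vesicle number. They are useful markers in preparations whose vesicles are known to carry them, but do we know that for resting B cells? Surface CD81 shows that the cells make the protein. It doesn't show that they sort it into vesicles, and activation can change that sorting. CD63 isn't an independent safeguard, because its expression and trafficking can change with activation too. Resting cells could release vesicles poor in both and give exactly your result.

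Then there's the loading. If you can load 10 µg from the IL-4-only pellet, something is there. It might be mostly residual medium protein, or it might include plenty of unmarked vesicles, and this blot can't distinguish them. Equal protein also measures marker enrichment rather than yield, which matters when LPS drives proliferation and leaves you with very different cell numbers. Three preparations would just reproduce those ambiguities.

That could change your sequencing decision, since you might discard cultures that release a distinct vesicle population with its own RNA.

So no, the sentence wouldn't be justified. I'd write, "CD81 and CD63 were detected in pellets from activated cultures but were undetectable in IL-4-only pellets at equal protein loading." Before dropping the IL-4-only cultures, count membrane-bounded vesicles by electron microscopy in matched fractions of both pellets and the processed medium, and relate those counts to viable cell numbers.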